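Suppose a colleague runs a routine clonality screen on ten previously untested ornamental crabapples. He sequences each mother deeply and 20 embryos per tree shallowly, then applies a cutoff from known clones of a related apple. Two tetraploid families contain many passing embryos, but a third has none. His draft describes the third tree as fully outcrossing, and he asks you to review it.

Applying one cutoff to every family is the usual practice, but it assumes that each mother's own DNA would pass, and he hasn't checked. Some tetraploid apples fail that test through genotyping error, for reasons still unknown. The two successful tetraploid families offer no assurance about the third, since neither ploidy nor kit alone explains the problem.

He should prepare two replicates per mother, preferably from independent extractions, using the embryos' protocol at about 3X. Included from the start, these would have added roughly a tenth to the cost. Each should be scored against its mother's deep library, with homozygous and heterozygous sites kept apart.

If the third tree's replicates sit with the others, the cutoff holds, and embryos far below it are non-clonal. If both sit well beneath them, he should verify the deep library and review mapping and calling, then set a separate baseline if the gap remains. Recalibration may still miss clones or accept false ones, so those calls would need cytometry or deeper genotyping. Ask him to remove the outcrossing claim until these checks are done.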